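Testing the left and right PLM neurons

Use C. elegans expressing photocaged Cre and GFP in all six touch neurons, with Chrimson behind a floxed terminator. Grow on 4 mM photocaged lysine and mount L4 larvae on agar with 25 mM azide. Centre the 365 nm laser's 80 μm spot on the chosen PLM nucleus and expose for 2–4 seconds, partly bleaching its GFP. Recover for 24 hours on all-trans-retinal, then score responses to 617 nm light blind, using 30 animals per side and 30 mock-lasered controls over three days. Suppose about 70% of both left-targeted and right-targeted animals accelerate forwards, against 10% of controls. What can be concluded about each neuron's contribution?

Your left-right comparison depends on the light reaching only one PLM, since all six touch neurons carry caged Cre. The two PLM cell bodies lie on opposite sides of the tail, roughly 10–20 μm apart in an L4. An 80 μm spot extends 40 μm from its centre, so it covers both. With the worm on its side, the partner lies nearly along the beam, and so little transparent tissue offers almost no shielding. A spot that broad also loses little intensity over that depth.

A dose that partly bleaches GFP in the target will therefore probably uncage Cre in both cells. Recombination is irreversible, so even a somewhat smaller dose can give the partner full Chrimson expression. The other touch neurons are much less of a concern, because their nuclei lie well outside the spot.

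Most likely, your left-targeted and right-targeted groups received the same bilateral manipulation, which would explain their matching 70% responses. The increase over 10% supports PLM activation driving forward acceleration, but it does not show that either neuron is sufficient or that they contribute equally. You could get the same result if only one mattered or if both were required.

To separate them, focus the beam to about a nuclear diameter, use the lowest effective dose, and roll the animals so that the nuclei lie side by side. Then use tagged Chrimson or a linked reporter to check expression in each animal, and compare confirmed left-only, right-only and bilateral animals.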